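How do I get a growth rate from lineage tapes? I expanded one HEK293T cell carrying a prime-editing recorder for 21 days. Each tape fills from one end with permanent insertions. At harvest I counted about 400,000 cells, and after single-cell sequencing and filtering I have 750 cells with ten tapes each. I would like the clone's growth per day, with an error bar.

Infer the tree's topology and division times together, for example with SciPhy in BEAST 2. Allow per-tape editing rates and unequal insertion probabilities, and fix the origin at 21 days. Budget up to about two weeks, or subsample randomly for a quicker, less precise answer.

Resist freezing a UPGMA topology and re-estimating its branches with the editing model, which can more than double the inferred growth. The suspected reason is that misplaced cells force nearly unedited ancestors, pushing divisions toward day zero.

If computing is tight, build UPGMA from order-aware distances, multiply every branch by 21 divided by the root height, and fit a birth-death-sampling model with those times fixed. That interval omits tree uncertainty.

Either way, estimate the sampling fraction. Fixing it at 750/400,000 can bias growth, so run that only for comparison. Report r = birth rate − death rate with its interval, then check exp(21r) against 400,000 and ln(2)/r against your line's doubling time. The evidence for this ranking of methods is thin, so take those checks seriously.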